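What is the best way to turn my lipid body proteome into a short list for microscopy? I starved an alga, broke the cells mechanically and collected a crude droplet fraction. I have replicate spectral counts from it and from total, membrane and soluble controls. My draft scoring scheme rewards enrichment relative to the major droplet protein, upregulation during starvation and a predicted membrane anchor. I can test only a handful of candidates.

Replace that score with droplet abundance: divide counts by length, normalize to each sample's total of those values, and average. Skip obvious contaminants and test mostly the highest consistently detected proteins, including a few without enrichment. In crude fractions, even the major coat protein can be unenriched against all three controls. Its ratio should not become your benchmark or make you abandon a preparation with intact droplets and plentiful marker. Real residents may also lack anchors and induction, so neither should outrank abundance. This advice has limited support, so verify candidates by neutral lipid costaining.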